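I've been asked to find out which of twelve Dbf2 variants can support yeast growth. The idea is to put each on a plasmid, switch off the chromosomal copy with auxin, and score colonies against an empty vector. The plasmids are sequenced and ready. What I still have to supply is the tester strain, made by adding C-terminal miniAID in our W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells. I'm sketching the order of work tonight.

All twelve scores depend on a tester that lives until I switch it off. Straight tagging won't provide one: with Dbf20 absent, Dbf2-2 is too feeble to carry even a single miniAID, let alone three, inducers or not. I'll bring in CDC14-TAB6-1 beforehand, since this dominant mutation makes Cdc14 release less dependent on the kinase, and then attach 3×miniAID. My empty-vector cells should grow well until they meet galactose and auxin together. Once that's confirmed, I can score variants, reporting any rescue as rescue in this partly bypassed background.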